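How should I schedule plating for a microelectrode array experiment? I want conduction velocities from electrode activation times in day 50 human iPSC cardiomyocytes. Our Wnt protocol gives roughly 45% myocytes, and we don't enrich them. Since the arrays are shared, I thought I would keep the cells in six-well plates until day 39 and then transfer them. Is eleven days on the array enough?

Eleven days would normally cover recovery, but the bigger issue is lifting the cells on day 39. Past roughly day 20, unenriched cardiomyocytes can lose much of their capacity to knit back into a sheet. Excitation then detours between clusters, and your electrodes report delays that look like intrinsically slow conduction. This happens in the tissue, whichever instrument records it.

Book the arrays for longer and transfer between days 12 and 18, after coordinated beating starts. Use TrypLE for about 5 minutes at 37°C, then plate onto Matrigel-coated arrays in RPMI/B27 containing 10 µM Y-27632. A day 16 transfer means 34 days on the electrodes. Use that transfer day for every group, and always allow at least 10 days before recording.

Pace at 60 and 100 bpm, looking for a response to every stimulus and an orderly activation sequence. If possible, optically map sister sheets alongside undissociated wells of the same age.

The cutoff comes from one laboratory and may vary by line. You can check yours by transferring on days 14, 18 and 24 and recording everything on day 50.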